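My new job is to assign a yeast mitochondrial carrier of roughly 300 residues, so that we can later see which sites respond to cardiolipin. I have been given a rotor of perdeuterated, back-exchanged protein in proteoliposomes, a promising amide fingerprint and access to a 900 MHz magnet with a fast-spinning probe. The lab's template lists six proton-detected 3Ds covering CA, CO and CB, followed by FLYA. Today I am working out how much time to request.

Each peak in these spectra arises when magnetization passes through a carbon and is detected on an amide proton. Separate spectra report separate carbons, so only the amide position tells me that they go together. Among 300 residues, many amides will share a position and many carbons will look alike. That is probably why the template can stall near a quarter of the sequence, however narrow the lines are.

My request must therefore cover all six and both halves of one further pair. That could about double the yield, whereas piling on more spectra is unlikely to add much.

First I will collect (H)CANH and run quick pilots of the longer sequences to estimate signal and duration. If the signal holds up, I will take the 4Ds, possibly with nonuniform sampling. At amide i, (H)COCANH gives CO(i) and CA(i) in one peak, while (H)(CO)CACONH gives CA(i−1) and CO(i−1). If they look impractical, I will try the nitrogen route, with 3D (H)N(CA)(CO)NH pointing to the previous nitrogen and (H)N(CO)(CA)NH to the next. Neither route is proven better per hour.

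The FLYA library will need entries for these experiments. My tolerances will be 0.07 ppm for hydrogen and 0.4 ppm for carbon and nitrogen, with 15,000 iterations and a population of 50 in each of ten runs. I will require 80% agreement or better. My tally will include only stretches of at least two residues, with two or more backbone atoms assigned in each residue.

These rough yields have little backing beyond well-ordered barrel samples, so I will recalculate with different combinations of peak lists to find my own plateau. From there I will work by hand, checking every automated stretch against the data, preferably the 4Ds, because some confident assignments may not hold up. If the carrier is mobile or poorly back-exchanged in places, no added dimension will fill those gaps.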